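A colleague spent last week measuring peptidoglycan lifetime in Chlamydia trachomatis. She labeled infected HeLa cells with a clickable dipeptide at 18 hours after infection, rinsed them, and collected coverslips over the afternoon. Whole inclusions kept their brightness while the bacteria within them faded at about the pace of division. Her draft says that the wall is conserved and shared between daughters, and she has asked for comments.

Repeat the chase with incorporation blocked. Add 125 µM MP265 straight after the rinse, having first confirmed that it prevents labeling when supplied with the probe. Rinsing can leave probe inside the cells, where it replaces label as fast as degradation removes it. That would produce these same images, and could make the wall seem about ten times longer lived than it does under a block.

Run vehicle and excess D-Ala-D-Ala alongside, expecting the competitor to do little. Collect coverslips at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Fit the blocked, background-subtracted totals per inclusion to A·exp(−kt) + C, and take ln(2)/k as the half-life.

Also release some wells into probe-free medium after an hour of drug, fixing them 30 and 60 minutes later. Signal that disappears and comes back points to an internal supply, whether stored or recycled.

Check bacterial counts and viability, confirm with A22, and present the rate as loss during synthesis arrest. The draft's claim stands only if label survives the verified block.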